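An antibiotic fails to clear bacteria from a catheter piece under a mouse's skin, and a hasty reader declares the bacteria tolerant. Yet tissue plugs such tubes, probably keeping the drug out. Splitting them lengthwise before implantation can expose activity that intact tubes conceal.

Embryologists face a similar trap. A gene can seem silent in the jaw of a whole stained mouse embryo when thin frozen sections show it already active, possibly because probes struggle through dense tissue. In each case, apparent biology may reflect a failed delivery.

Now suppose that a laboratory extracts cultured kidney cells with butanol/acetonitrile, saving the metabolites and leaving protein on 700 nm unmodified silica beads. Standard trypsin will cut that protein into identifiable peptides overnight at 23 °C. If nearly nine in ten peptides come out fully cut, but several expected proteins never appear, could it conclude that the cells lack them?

Once more an agent is sent into densely packed material, where anything beyond its reach will seem absent. Trypsin corresponds to the drug or probe, and clumped protein, plausibly, to the plug or jaw. That explanation is untested, but in cultured liver cells this digest misses a fifth to a quarter of the identifications otherwise attainable, and kidney cells may fare similarly. Absence would be an unsafe conclusion.

Nor does clean cutting reassure, because it describes only recovered peptides. The overnight method can have the fewest missed cuts and the fewest proteins. The laboratory should instead use heat-stable rapid trypsin in its matching buffer, one part enzyme to ten of protein, shaken at 60 °C for 40 minutes. It should then look again for the missing proteins, judging the digest by identifications, sequence coverage and reproducibility.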